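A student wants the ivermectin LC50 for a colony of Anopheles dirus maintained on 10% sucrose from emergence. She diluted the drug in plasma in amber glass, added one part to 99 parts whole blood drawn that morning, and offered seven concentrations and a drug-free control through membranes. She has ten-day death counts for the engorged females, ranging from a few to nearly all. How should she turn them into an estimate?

Start with the two ways a female can die. She has a probability b of dying regardless of treatment. Among the remaining fraction, 1 − b, the drug kills a share that rises with concentration C, described by C^h / (LC50^h + C^h), where h is the slope. Adding the two gives:

mortality = b + (1 − b) × C^h / (LC50^h + C^h).

Nothing in this equation represents the meal or the adult diet, so their effects on drug response get absorbed into the fitted LC50. That causes trouble when plasma replaces blood, because plasma understates killing in An. dirus and overstates it in An. minimus. It also matters when multivitamins continue until the pre-feed fast, which can inflate the An. dirus LC50. Stopping them 48 hours after emergence appears to avoid most of that shift.

These females, however, were kept on sucrose and drank fresh whole blood. The plasma diluent made up just 1% of the meal. She should therefore fit b, h and LC50 to all her counts, controls included, by binomial maximum likelihood, and report the LC50 with its confidence interval, unadjusted.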